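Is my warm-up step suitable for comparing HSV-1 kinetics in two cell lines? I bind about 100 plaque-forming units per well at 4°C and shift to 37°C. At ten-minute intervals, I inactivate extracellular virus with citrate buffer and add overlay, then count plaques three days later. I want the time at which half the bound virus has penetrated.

Yes, carry on. Cold binding is insufficient when you need synchronized gene expression, because much timing variation apparently arises after nuclear entry. That is when 39°C and a multiplicity around 20 help.

Your assay records when virus becomes protected from acid. A protected virion yields a plaque whether expression begins promptly or an hour later, so that variation never enters your curve. Keep 37°C and your countable dose. Divide each count by that cell line's control without acid, plot against time, and read off the 50% point across replicates.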